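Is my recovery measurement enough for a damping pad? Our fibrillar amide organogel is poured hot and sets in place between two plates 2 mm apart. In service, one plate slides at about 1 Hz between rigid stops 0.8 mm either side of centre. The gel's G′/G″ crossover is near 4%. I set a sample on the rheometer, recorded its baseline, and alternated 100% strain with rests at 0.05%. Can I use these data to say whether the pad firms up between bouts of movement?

Yes, you can. Recovery after 100% strain misleads when a fibrillar gel will face several hundred percent, as in spreading, because it can flow while keeping a network that harsher shear would destroy. Those uses call for testing to about 700%.

Your gel sets in place, and the stops cap its strain at 0.8/2, or 40%, which your measurement already covers. Calculate 100 × recovered G′ / original G′ for each cycle, and report it with the strain and timings. You do not need a harsher run.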